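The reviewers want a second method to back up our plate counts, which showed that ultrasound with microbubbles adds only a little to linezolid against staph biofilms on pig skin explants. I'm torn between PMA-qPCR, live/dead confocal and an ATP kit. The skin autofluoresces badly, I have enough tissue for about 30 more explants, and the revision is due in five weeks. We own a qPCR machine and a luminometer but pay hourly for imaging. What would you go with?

I'd use PMA-qPCR with species-specific primers, since it tests whether plating missed intact but nonculturable cells. Skin ATP would confound the luminometer, and autofluorescence makes confocal expensive and hard to quantify.

1. Spend six explants validating live, heat-killed and uninfected samples. Start with 50 µM PMA, ten minutes dark and 15 minutes of blue light, diluting the homogenate so light penetrates. Aim for at least seven cycles between live and killed.
2. Use 24 for untreated, linezolid, ultrasound with microbubbles, and the combination, with two each in three runs.
3. Split every homogenate between plating and qPCR with and without PMA. Gram stain a drop to compare clumping across arms. If ultrasound splits clumps that homogenising leaves intact, the extra colonies could mask some killing, whereas qPCR counts genomes.

A small benefit may fall within qPCR noise, so report confidence intervals. If validation fails by week two, use ATP after host-cell lysis and apyrase treatment.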